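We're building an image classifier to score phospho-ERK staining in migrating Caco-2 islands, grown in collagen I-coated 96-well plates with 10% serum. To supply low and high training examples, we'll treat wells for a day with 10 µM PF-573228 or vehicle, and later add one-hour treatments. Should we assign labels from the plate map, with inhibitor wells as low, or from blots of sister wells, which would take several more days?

Labeling by treatment turns an expected response into a reference standard. That is risky when the treatment acts indirectly, through a network able to counteract it, because the response can vanish or change sign. Everything calibrated against the standard then inherits the error.

Your standard would be FAK-inhibited cells, presumed to have little phospho-ERK. If they have more than vehicle cells, the classifier could separate the groups beautifully while learning the scale upside down.

This can happen in Caco-2 under your conditions. PF-573228 can boost phospho-ERK as early as one hour, and to nearly twice vehicle at a day, even though it lowers FAK phosphorylation and slows monolayer wound closure. The explanation remains open. Other groups see a decrease or no effect in different cells, so don't simply swap the labels either.

Take the extra days. Blot replicate sister wells at one and 24 hours, with vehicle at each, and use FAK-pY397 to confirm drug action. Divide phospho/total ERK in treated wells by the corresponding vehicle ratio, and label each time point's images from that measured value.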